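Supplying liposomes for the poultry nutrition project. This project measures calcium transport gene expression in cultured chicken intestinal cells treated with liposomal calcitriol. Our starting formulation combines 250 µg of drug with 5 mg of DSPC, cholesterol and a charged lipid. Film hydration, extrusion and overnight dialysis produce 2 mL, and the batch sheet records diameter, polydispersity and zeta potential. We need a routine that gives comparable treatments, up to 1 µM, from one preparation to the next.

1. Settle the main phospholipid before making the film, and choose DOPC unless the experiment requires a rigid bilayer. Although calcitriol is lipophilic, only about 2% stays with DSPC and cholesterol through processing, compared with about 60% when unsaturated DOPC replaces DSPC. Exclusion by closely packed saturated chains is the likely, but untested, reason.

2. Pick the charged lipid to suit the cells. Anionic DSPG and cationic DPTAP give similar retention, so neither rescues a DSPC batch.

3. Forecast the concentration in µM as 2.4 × drug input in µg × fraction retained / final volume in mL. Our quantities predict 180 µM with DOPC and 6 µM with DSPC. Ignoring losses would suggest 300 µM for both.

4. Confirm that the highest treatment is practical. Reaching 1 µM in 1 mL takes about 6 µL of DOPC stock but about 170 µL of DSPC stock, which dilutes the medium and brings thirty times as much lipid.

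5. Reserve one aliquot before extrusion and another after dialysis, and quantify calcitriol and lipid in both by reversed-phase chromatography. The physical measurements on the batch sheet cannot replace this, because they hardly change between poor and good loading.

6. Calculate percent loading as 100 × calcitriol concentration after dialysis / concentration before extrusion. Multiply by final volume / initial volume if the volume changed. Calculate lipid recovery likewise. Similar losses of both suggest lost vesicles, whereas a much greater loss of drug indicates poor loading.

7. Set doses from each batch's own assay. Poorly loaded batches can vary by as much as their mean, and the forecast rests on one laboratory's experience. Other cholesterol contents, drug-to-lipid ratios or purification methods may behave differently.

8. Include empty liposomes at each batch's lipid dose to reveal carrier effects, and free calcitriol as a reference for activity.

9. Repeat the assay after refrigerated storage, because stable size and charge do not show that the drug has stayed in the vesicles.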